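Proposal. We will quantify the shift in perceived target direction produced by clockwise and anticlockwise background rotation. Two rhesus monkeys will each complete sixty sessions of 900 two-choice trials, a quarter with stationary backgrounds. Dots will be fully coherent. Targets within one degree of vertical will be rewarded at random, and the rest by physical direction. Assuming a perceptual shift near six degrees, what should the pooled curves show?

Review. Pooling assumes that measuring leaves the subject unchanged, yet nearly every measurement here comes with feedback. If that feedback consistently opposes a bias, an animal can reduce its losses just by relocating the point at which it switches answers.

With a six-degree illusion, targets between one and six degrees to one side will usually be seen on the wrong side and go unpaid. Their mirror images will be easy. The random band thus leaves a strong incentive to adopt a separate criterion for each rotation. Expect early sessions near six degrees, later ones substantially lower, and a pooled value that looks precise but understates perception.

I recommend replacing the band with a reward boundary at each rotation's estimated perceptual shift. Obtain this from a trial-by-trial Bayesian fit of all three conditions, with no shift for stationary trials and a shared decision bias that never enters the boundary. Let the two rotations differ in magnitude, and include daily variation in the prior widths. The method has had little testing in animals, so regress each session's final estimate on session number, and pool only if there is no downward trend.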